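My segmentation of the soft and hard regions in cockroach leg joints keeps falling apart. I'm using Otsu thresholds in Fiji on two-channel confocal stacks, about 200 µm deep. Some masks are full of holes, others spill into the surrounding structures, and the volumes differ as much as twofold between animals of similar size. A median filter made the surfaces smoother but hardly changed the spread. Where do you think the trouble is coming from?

Most likely it's signal loss with depth. Over 200 µm of cuticle, one threshold leaves holes in deep regions and spills in bright ones. Otsu also shifts with how much tissue and background each stack contains, which a median filter can't fix.

Reslice to XZ and list each animal's threshold. Fading with depth points to attenuation, while thresholds that track the volumes implicate Otsu.

Crop to the same anatomical landmarks, subtract background, mask the cuticle using both channels summed, then classify by channel ratio with one cutoff for all animals. Blue fades faster, so check the ratio at depth against a few hand-traced slices. If muscle still gets included, try Labkit. If deep signal is down at noise level, image from both sides or section the joints.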